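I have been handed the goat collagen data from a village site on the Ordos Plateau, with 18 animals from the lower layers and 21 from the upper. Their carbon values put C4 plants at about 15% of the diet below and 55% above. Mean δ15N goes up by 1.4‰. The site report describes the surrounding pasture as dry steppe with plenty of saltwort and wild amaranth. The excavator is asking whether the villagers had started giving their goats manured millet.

The saltwort and amaranth catch my eye. Both are wild C4 forbs, and such plants can carry higher δ15N than their C3 neighbours. Goats eating more of them would rise in both isotopes, so I cannot credit the full 1.4‰ to manure.

I need the natural C4 minus C3 gap, D, multiplied by the change in C4 intake. A working value for semi-arid northern China is 2.3‰, which gives 2.3 × 0.40, or about 0.9‰. Subtracting leaves 0.5‰.

Species choice matters most here. A grassy diet with D near 1‰ leaves 1.0‰, whereas an amaranth-heavy one near 5‰ more than covers the rise. Nitrogen-rich forbs also supply more than their share of nitrogen, so I should weight the fractions by nitrogen content, then include the errors in diet and group means.

The gap is not found consistently in other places. I will run zero and negative values too, and request both plant types from the same unmanured patches nearby. Unless the remainder clearly exceeds zero, I will report that wild browsing is sufficient, although millet feeding remains possible.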